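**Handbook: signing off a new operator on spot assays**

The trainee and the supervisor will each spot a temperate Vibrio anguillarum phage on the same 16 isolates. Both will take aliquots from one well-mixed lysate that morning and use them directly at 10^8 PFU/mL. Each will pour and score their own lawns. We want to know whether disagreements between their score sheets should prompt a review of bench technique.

A spot profile depends partly on the strain that produced the stock, and for temperate V. anguillarum phages a change of strain can shift the range severalfold. That matters when lysates come from different hosts, or when one lysate is taken to represent the phage in general. Here both aliquots come from one lysate with no regrowth, so the propagation host cannot explain a disagreement. The ordinary comparison applies.

1. Use the same overnight cultures and agar batch, so that both operators start with equivalent materials.
2. Spot 10 μL on three lawns per isolate, because replicates show how much each person's own results vary.
3. Score coded plates independently as clear, turbid or absent, so that neither reader influences the other. Record these as inhibition scores, since concentrated spots do not demonstrate infection.
4. Exchange plates and score again, which separates differences in reading from differences in plating.
5. Treat consistent disagreements as a reason to review pouring, pipetting or scoring. When the sheets agree within replicate variation, sign off the trainee.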